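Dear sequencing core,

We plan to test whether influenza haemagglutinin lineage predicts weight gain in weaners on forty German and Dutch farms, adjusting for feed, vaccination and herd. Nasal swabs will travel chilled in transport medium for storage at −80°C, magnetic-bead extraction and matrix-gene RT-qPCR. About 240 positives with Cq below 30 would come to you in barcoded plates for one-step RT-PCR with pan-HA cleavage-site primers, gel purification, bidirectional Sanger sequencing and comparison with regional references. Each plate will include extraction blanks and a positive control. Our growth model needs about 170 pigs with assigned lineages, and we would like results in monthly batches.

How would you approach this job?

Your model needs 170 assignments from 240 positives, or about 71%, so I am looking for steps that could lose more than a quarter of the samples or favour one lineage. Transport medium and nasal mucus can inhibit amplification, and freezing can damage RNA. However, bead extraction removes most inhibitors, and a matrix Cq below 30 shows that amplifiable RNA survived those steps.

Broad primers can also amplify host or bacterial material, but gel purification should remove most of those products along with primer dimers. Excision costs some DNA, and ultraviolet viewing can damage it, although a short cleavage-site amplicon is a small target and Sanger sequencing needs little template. All of that assumes a product forms, so do these primers fit the viruses in your pigs? The matrix Cq measures a conserved gene and says nothing about binding to the far more variable HA. Pan-HA cleavage-site primers are validated mainly on avian viruses, whereas German and Dutch herds carry avian-like, human-like and pandemic H1, plus H3, all long diverged in mammals. Mismatches could therefore defeat even strong positives while the plate control works. That risks leaving you well short of 170, and losing some lineages more than others would bias the growth comparison.

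I would replace the pan-HA primers with a pool containing one pair per lineage, matched to recent regional swine sequences and spanning about 200 bases across the cleavage site, keeping your Sanger workflow. Before starting monthly batches, I would pilot about 30 positives across farms and Cq values, alongside a reference for each lineage, and proceed once every lineage amplifies and assignment comfortably exceeds 71%.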